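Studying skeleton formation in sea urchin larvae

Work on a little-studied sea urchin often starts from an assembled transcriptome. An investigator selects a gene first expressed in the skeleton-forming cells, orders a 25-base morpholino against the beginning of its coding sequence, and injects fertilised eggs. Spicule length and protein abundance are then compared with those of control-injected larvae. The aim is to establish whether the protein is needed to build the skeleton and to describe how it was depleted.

A transcriptome conceals exon boundaries, so first map the target by sequencing genomic PCR products. A target spanning a junction can cause intron retention even if only about 12 consecutive bases match the precursor. This rests on limited evidence, and no minimum match is established. A target within an internal exon can cause skipping, even if it includes the start codon. Protein measurements cannot distinguish either event from blocked translation.

Perform RT-PCR at the dose used to score spicules. Place primers in the exons flanking the junction or on either side of the targeted exon. Retention adds the intron's length to the product, whereas skipping subtracts the exon's length. Long introns need an additional intronic primer.

Because DNA and unprocessed RNA mimic retention, a longer product must resist DNase, depend on reverse transcriptase and exceed sibling control levels. Sequence altered products for premature stops. Estimate the loss of correctly spliced RNA against a reference transcript, as decay can hide defective messages. Finally, examine paralogue splicing and confirm the skeletal phenotype with a non-overlapping morpholino.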